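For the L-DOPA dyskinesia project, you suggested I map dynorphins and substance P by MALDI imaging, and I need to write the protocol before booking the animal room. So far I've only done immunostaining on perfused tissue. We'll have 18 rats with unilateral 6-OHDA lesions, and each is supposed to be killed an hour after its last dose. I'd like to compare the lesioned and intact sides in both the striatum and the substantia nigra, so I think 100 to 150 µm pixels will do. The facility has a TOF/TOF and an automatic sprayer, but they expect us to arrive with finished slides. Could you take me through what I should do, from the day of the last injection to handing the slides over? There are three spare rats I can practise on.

Use brains heat-stabilised before freezing, a brief ethanol wash and sprayed DHB matrix. Don't perfuse, fix or embed in OCT. These peptides degrade within minutes of death, and even prompt freezing only pauses the peptidases, whereas heat inactivates them. Arrange a conductive tissue heat stabiliser before booking the room.

Stagger the last injections by 15 minutes, mixing groups across sessions. At 60 minutes, decapitate under brief isoflurane, as your approval allows. Start heating the whole brain at 95 °C within one minute, keeping the delay constant, and complete the structure-preserving programme for fresh tissue. Freeze in powdered dry ice and store foil-wrapped at −80 °C. Without a stabiliser, immediate freezing still maps abundant peptides, but report fragment-to-parent ratios and don't read missing signal as absence.

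Cut 12 µm coronal sections at about −18 °C through striatum (around 0.5 mm anterior to bregma) and nigra (5.3 mm posterior), nicking one cortex to mark the side. Thaw-mount two or three per level onto ITO slides that fit the facility's holder, randomising animals across slides. Dry each section immediately, and keep neighbours for tyrosine hydroxylase staining to confirm the lesion. Vacuum-desiccate for 20 minutes and store sealed at −80 °C.

On imaging day, warm slides in a desiccator. Wash for 10 seconds in 70% ethanol and twice for 10 seconds in 95% to reduce salts and lipids. Dry, add corner registration marks and scan. Book the sprayer and start with 30 mg/mL DHB in 50% acetonitrile with 0.1% TFA. On a heated-nozzle model, try 75 °C, 0.08 mL/min and six to eight passes, never visibly soaking the tissue. Spot peptide standards alongside, and deliver the slides dry that day with the scans.

Request positive reflector mode, m/z 500 to 2500, at 150 µm, which resolves the nigra and tolerates the slight flattening and small voids from heating. Look for substance P at 1347.7, dynorphin B at 1570.9 and alpha-neoendorphin at 1228.7. Full-length dynorphin A is harder to detect.

Take the spares through everything first to rehearse dissection, optimise washing and spraying, and check that your staining works after heating. Freeze one unheated: stabilisation should raise intact substance P and lower its 1-9 fragment. Expect sharp nigral signals, and confirm identities by MS/MS. If they smear, spray drier. If they are weak, compare unwashed and chloroform-rinsed sections, since aqueous ethanol can remove peptides.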